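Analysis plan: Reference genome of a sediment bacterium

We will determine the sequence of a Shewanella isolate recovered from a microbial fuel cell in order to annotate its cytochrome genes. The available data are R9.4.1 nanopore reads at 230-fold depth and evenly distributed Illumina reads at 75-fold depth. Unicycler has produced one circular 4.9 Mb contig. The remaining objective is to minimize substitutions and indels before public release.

The contig will receive one medaka round, using the basecaller-matched model, followed by four short-read NextPolish rounds. Short-read polishing alone would probably leave dozens of errors, many in repeats that require long reads. Medaka is expected to raise errors temporarily into the thousands, chiefly homopolymer indels, before NextPolish reduces them to single figures. The intermediate will therefore be neither released nor used to judge the pipeline. Because the benefit is unverified in this genus, final assemblies with and without medaka will be compared, with both read sets inspected at every disagreement.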